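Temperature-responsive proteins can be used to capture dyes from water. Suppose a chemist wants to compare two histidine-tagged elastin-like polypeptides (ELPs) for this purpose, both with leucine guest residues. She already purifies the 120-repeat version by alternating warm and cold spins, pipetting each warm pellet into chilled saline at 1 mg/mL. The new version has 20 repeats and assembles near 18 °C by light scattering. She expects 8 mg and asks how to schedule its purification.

The telling detail is the drop to 20 repeats. A smaller protein sounds easier to dissolve, yet short leucine ELPs can persist as particles far below the temperature that brought them together, while their long relatives disperse easily. Tight, dehydrated packing is a possible but unproven explanation. Above roughly 0.4 mg/mL, copying the established routine risks throwing the product away in the cold pellet.

Build the schedule around two priorities: the briefest possible warm period, and sonication on ice ahead of the cold spin.

Start with lysis in 8 M urea and a metal-affinity column, so that a single thermal cycle may suffice. Have the centrifuge and ice ready before warming. As soon as the protein aggregates, spin it down and bury the tube in ice, remembering that an ordinary room is warmer than 18 °C. Take up the pellet in ice-cold buffer. Keeping 8 mg under 0.4 mg/mL requires more than 20 mL, preferably throughout the cycle, because later dilution may not rescue a precipitate.

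Next, place the tube in an ice-filled sonicator bath for an initial 30 minutes, topping up the ice. A packed pellet may require more time.

Before centrifuging, read an aliquot by dynamic light scattering in a prechilled cuvette at 5 °C. Sizes under about 10 nm indicate dissolved chains, whereas hundreds of nanometers or more indicate aggregates. If contaminants would confuse the reading, spin a small portion and locate the ELP by running both fractions on a gel. Insoluble product calls for more cold buffer and further sonication. Only then should the batch be spun. Repeat the sonication whenever a concentrated stock is thawed.

Laboratories differ in whether they see this behavior, and both the threshold and the remedy rest on practical experience. Measure recovery at small scale first, especially if you plan to work above 1 mg/mL.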